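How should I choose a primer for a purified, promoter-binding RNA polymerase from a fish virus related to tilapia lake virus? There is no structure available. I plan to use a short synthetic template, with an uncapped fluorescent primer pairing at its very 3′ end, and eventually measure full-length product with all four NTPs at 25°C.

**Best answer:** Your primer's end and a free nucleotide may need the same position. When two reactants depend on one partner, supplying either can starve the other. In iodine-driven guanidine synthesis, for example, an amine added merely as a base can consume the intermediate meant for another amine.

Here the contested partner would be the template base in the incoming-nucleotide site, +1. In the tilapia enzyme, a primer pairing beyond that base extends weakly in a partial mix and fails when the matching NTP is added, probably by competition. Yours could falsely appear inactive too, though that is only a suspicion.

Let template seating decide, rather than predicted duplex stability. Compare two-base and three-base overlaps, keeping everything else constant. Since +1 is unknown, try omitting the NTP matching base 2, and separately base 3, wherever extension remains possible. Restore each, then use all four. A blank no-primer lane won't exclude competition. If a band vanishes instead of lengthening, shorten the overlap, and keep a primer that works in the complete mix.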